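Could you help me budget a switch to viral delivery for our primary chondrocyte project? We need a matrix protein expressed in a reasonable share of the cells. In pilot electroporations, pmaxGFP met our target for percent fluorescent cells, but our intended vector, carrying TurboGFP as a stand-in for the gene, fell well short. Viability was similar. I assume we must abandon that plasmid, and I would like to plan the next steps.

Hold the budget until you have compared the vectors with one reporter. TurboGFP can score fewer positives than its close relative in pmaxGFP at equal delivery, because fainter cells hide in autofluorescence. Replace the control's GFP with your exact insert, including its Kozak context. Electroporate this construct and both originals at equal molarity on several days, comparing brightness and percent positive within days. If your vector matches the new construct, the shortfall comes from a stand-in you will remove anyway, and it doesn't justify switching. If yours trails, try changing the promoter and intron first.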